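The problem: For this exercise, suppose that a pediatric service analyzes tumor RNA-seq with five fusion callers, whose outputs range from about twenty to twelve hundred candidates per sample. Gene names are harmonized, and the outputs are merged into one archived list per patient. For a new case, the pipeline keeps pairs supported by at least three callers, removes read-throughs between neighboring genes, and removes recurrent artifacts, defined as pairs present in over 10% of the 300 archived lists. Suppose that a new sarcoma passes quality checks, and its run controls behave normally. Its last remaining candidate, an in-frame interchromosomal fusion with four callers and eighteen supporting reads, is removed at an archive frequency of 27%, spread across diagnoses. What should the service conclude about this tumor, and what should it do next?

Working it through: A pair found in 27% of the archive, or 81 patients with assorted diagnoses, looks at first like an artifact. A true driver at that frequency across unrelated pediatric tumors would be extraordinary. The question is whether those 81 entries represent the same observation as the one in this sarcoma.

They need not. The new candidate had to be supported by at least three callers, whereas the archived lists are merged outputs, with no stated agreement threshold. One call from a program producing twelve hundred candidates is enough to count a patient as positive. Archive frequency may therefore mostly measure the habits of the least selective caller. Matching is also by gene pair, so unrelated breakpoints are counted together. A real fusion would be discarded whenever one program often reports the same two genes by mistake.

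Other explanations need testing. A failed run is unlikely given the quality checks and controls, although these say nothing about whether the filter treats this pair correctly. Ordinary read-through cannot join different chromosomes. Misalignment between paralogs or repeats remains possible, because four callers can be misled by the same eighteen reads, and an artifact can be in frame by chance. That explanation, however, predicts similar junctions with support from several callers in many archived cases. Background noise masking a true event predicts weak, mostly single-caller entries, with this tumor standing apart. The spread across diagnoses fits both, so it cannot decide between them.

The tumor should therefore not be reported as fusion-negative. Wrongful removal is a substantial risk, and seems somewhat more likely than not, but the fusion is unproven.

The service should recount the pair in the archive under the same three-caller rule applied to the new case, returning to the original caller outputs if necessary. If comparable calls at the same junction remain common, the artifact label stands. If the frequency collapses, the candidate should be restored and confirmed by junction-spanning RT-PCR with sequencing before it is reported, and the recurrence filter should be rebuilt on consensus calls.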